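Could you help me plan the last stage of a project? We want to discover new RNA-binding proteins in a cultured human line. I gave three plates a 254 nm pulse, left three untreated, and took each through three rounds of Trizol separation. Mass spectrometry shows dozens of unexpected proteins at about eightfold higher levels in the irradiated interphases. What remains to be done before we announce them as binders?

Most people would add replicates and test significance, but that would reproduce a bias. Irradiation increases interphase recovery of free protein too, so your separately handled controls understate background. Even eightfold enrichment only identifies candidates.

Repeat with SILAC, merging equal amounts of irradiated and untreated cells before Trizol so that carryover affects both labels alike. Then immunoblot matched portions of the purified material, with and without RNase, before protease treatment. Announce those whose band at the expected mass strengthens after RNA digestion, and report the others as unproven.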